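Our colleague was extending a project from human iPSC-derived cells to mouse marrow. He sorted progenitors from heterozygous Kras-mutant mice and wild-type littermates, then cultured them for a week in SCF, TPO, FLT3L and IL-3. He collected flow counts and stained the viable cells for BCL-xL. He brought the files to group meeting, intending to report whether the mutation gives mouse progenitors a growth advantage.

Repeat the comparison in SCF plus FLT3L with and without IL-3 before reporting a direction. In human iPSC-derived progenitors, heterozygous KRAS(G13C) improves survival and cycling in the lean pair, but lowers yield relative to wild type when IL-3 is present. Mutant RAS may compensate for weak stimulation and cause stress under IL-3, although that explanation is unproven. A single rich cocktail could thus conceal an advantage.

Whether mouse marrow behaves this way is something he must test. The human evidence covers one allele, results vary among laboratories, and primary cells may show no reversal. The review recommends the following work.

1. Sort both genotypes with identical mouse progenitor markers, in place of the human lineage-negative CD34+CD43+ gate. Plate equal numbers so that starting abundance cannot decide the outcome.
2. Set up seven-day serum-free cultures with single cytokines and combinations. Give priority to the lean pair, the pair with IL-3, and the complete cocktail.
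3. Obtain absolute counts as viable events × beads added / bead events. Form a mutant-to-wild-type ratio for every medium. A ratio above one that falls below one with IL-3 indicates reversal. Estimate its size from independent mice, as there is no standard value.
4. Assess cycling by EdU and death by Annexin V/7-AAD and sub-G1, in both lean and rich cultures. Leave dying cells in the death analyses, and see whether the readouts explain the yields. His BCL-xL stain cannot do this, because survivors may express it strongly while their population loses ground.
5. Examine expression after culture and within matched littermates. Differences may be invisible at sorting, and genetic background can overwhelm them.
6. Match later media to the question. Lean conditions may reveal an advantage but be too variable for drug testing. If he screens in rich medium, each genotype needs its own vehicle baseline.

His conclusion should name the cytokines used and make no claim about growth inside the animal.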